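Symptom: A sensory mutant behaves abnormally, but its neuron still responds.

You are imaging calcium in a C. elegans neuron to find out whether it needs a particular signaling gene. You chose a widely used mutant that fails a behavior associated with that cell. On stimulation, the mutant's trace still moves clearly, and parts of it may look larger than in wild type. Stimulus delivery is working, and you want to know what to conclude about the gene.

Check what the allele removes, and if it is regulatory, record a confirmed null beside it using the same sensor. Promoter mutations can impair behavior without fully removing the gene's function from your neuron.

1. Sequence both alleles, and find out whether the sensor's promoter depends on the gene. For example, gcy-8 reporters are much fainter in tax-2 nulls. Save dim animals from crosses for genotyping.
2. Compare resting fluorescence, raise exposure times where needed, and run wild type under each set of conditions.
3. Divide the wild-type trace into phases. For each, calculate (Rf − R0)/R0, where Rf is the mean ratio during that phase and R0 is the mean before the relevant stimulus switch. Overall peaks and averages can hide a missing component.
4. Make sure a normal-sized change would be visible in dim recordings before scoring a loss.

Expect the answer to vary by phase. In AFD, the promoter allele tax-2(p694) heightens the late CO2 rise, the null ot25 lacks it, and both leave some response. Whatever persists in a null points toward another pathway. Where alleles conflict, leave the explanation open and try cell-specific rescue.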